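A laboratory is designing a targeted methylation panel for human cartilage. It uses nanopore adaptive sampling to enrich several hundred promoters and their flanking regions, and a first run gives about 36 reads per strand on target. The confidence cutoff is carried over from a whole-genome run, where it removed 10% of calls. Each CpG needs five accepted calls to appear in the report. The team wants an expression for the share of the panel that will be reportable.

Let site i receive N calls, each failing with probability qᵢ. Its passing count is V ~ Binomial(N, 1 − qᵢ). If every qᵢ were 0.1, keeping fewer than five of 36 calls would be practically impossible.

However, confidence depends on local sequence, which enrichment leaves unchanged. Suppose a fraction f of sites has qᵢ near one, while the rest seldom fail. Dropout then approaches f and responds little to depth. Mean coverage reveals only the average failure rate, so it cannot determine f.

We must therefore count, holding the cutoff and strand handling fixed:

Filter dropout = count(N ≥ 5 and V < 5) / all sites in the context.

Because f varies with context, evaluate islands, GC bins and promoter classes separately. The reportable share is one minus this dropout, minus the share with N < 5.

Provisionally allow 10% island dropout, although that thinly supported figure needs remeasuring on this panel. Lost sites appear to be mostly unmethylated, which may inflate panel averages, so check them against bisulfite data.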